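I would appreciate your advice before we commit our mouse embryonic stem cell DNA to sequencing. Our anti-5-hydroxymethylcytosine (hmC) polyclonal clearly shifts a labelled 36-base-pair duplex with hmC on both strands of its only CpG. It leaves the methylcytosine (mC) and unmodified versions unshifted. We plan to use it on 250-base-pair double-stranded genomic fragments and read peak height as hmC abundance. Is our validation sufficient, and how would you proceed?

You still need the most informative comparison, which is hmC opposite mC against hmC opposite unmodified C. Both have one hmC, yet an antibody can shift the former clearly and the latter scarcely at all, even at high concentration. Such a reagent would pass all your tests, because mC can favour recognition of hmC without being appreciably bound. Your map would then probably underrepresent hmC/C. The evidence comes from a single polyclonal on short probes, so begin by checking your own lot.

1. Complete your 36-base-pair panel so that it covers hmC/C, hmC/mC, hmC/hmC, mC/mC and C/C.
2. Use excess unlabelled strand when annealing, and run single-stranded hmC as a positive control. Some antibodies bind single strands but fail on duplexes, so unannealed probe can mislead you.
3. Set up roughly 0.75 nM probe with a few micromolar nonspecific competitor duplex and antibody at 1:100 and 1:200. Incubate at 4°C overnight and separate on a cold native gel.
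4. Vary the antibody further and plot fraction bound, shifted/(shifted + free). If the hmC/mC curve rises above hmC/C while mC/mC stays flat, recognition depends on the partner strand.
5. For the overall hmC map you describe, denature the fragments fully before immunoprecipitation and include an IgG control. This is the change that matters most. It eliminates partner dependence, although you can no longer tell which cytosines faced each other.
6. If you later want hmC/mC specifically, this antibody will not isolate it, since it binds hmC/hmC. Capture duplexes with the MECP2 methyl-CpG-binding domain carrying K109T, V122A and S134N. Its preference over abundant mC/mC is only about tenfold, so also capture DNA treated with T4 β-glucosyltransferase, which blocks binding to hmC/mC. Genuine peaks should fade after treatment, and those that remain may be background.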